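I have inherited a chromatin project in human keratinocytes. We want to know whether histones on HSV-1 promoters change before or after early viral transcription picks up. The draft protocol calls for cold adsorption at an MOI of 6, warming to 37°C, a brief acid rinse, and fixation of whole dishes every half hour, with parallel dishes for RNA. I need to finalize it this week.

I should shift the cold-bound cells rapidly to 39°C, hold them there, and raise the MOI to about 20. The rinse limits entry time, but much of the variation in onset apparently originates within the nucleus, so my dishes would still contain mixed stages. Warmth narrows that spread most, while the dose helps typical cells catch up with the first. Evidence comes largely from a heat-responsive reporter in Vero cells, so I will compare native gene onset in individual keratinocytes at both temperatures first, and include time-matched 39°C mocks.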